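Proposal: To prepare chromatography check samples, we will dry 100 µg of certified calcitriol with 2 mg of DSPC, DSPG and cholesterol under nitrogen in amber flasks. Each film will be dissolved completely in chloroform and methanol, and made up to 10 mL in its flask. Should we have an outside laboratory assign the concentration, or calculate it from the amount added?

Review: Calculating from input assumes that everything added reaches the final sample. That assumption fails when a carrier takes up only part of its cargo and a later step discards the rest. These very ingredients behave so when made into liposomes. After extrusion and dialysis, DSPC vesicles keep about 2% of their calcitriol, against about 60% for DOPC, probably because tightly packed saturated chains exclude it.

Such a loss needs somewhere for the drug to go, however. Your film dissolves entirely in the flask where it was dried. No bilayer remains to exclude anything, and no filter or dialysis bath carries anything away. An outside assignment would add little but cost. Calculate from the input, and label the samples 10 µg/mL.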